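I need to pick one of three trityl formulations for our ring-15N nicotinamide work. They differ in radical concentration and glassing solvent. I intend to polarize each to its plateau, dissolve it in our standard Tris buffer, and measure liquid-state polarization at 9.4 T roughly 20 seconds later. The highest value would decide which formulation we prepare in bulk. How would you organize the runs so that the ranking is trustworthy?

Liquid-state polarization reflects both what the solid gained and what survived the journey, and for this nitrogen the journey can dominate. In at least one laboratory's system, transfer at pH 7.5–8 leaves no detectable ring signal, while pH 12–13 delivers up to roughly a tenth of full polarization or a little more. D2O and a transfer magnet both fail to rescue the neutral sample there. With standard buffer, you could be ranking three blank spectra.

1. Make one stock of pH 13 medium in ordinary water, with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Use 4 mL for about 50 mg of sample.
2. Test the medium before comparing formulations, because other groups' results are mixed, with signal reportedly surviving near pH 6. Dissolve two portions of one formulation, one basic and one neutral, with the same EDTA, volume, route and delay. Compare the ring peaks, measure final pH and repeat if you can. Keep neutral if it gives a usable signal at least as strong, and use base if it clearly does better.
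3. Run all three formulations in the chosen medium, in mixed order and with repeats. Hold the delay fixed, and confirm that every basic run ends at pH 12–13, since T1 changes with pH.
4. Record each decay. If T1 is short, use 8 mL for all three. This halves the concentration, and how much it helps may depend on your instrument.
5. Leave basic samples unneutralized. Acid removes anywhere from about half to nearly all of the polarization, and that scatter could swamp the differences you want to see.
6. Divide each hyperpolarized integral by a thermal reference integral, correcting for concentration, scans, gain and flip angle. Multiply by the thermal polarization, about 3.3 × 10⁻⁶ at 9.4 T and room temperature. Avoid long reference acquisitions in base, where nicotinamide slowly becomes nicotinate.

Prepare in bulk the formulation that gives the highest reproducible polarization under those fixed transfer conditions.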